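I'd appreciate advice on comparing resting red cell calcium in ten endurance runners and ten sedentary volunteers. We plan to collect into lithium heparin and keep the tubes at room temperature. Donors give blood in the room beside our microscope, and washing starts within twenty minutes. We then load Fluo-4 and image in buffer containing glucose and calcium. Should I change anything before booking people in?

Keep your plan. Room-temperature heparin inflates calcium readings when blood travels for a day or more, long enough for cells to run short of fuel and turn leaky. That calls for citrate-phosphate-dextrose-adenine tubes at 4°C. Your cells are washed within twenty minutes, and fresh baselines depend little on the anticoagulant.

Use heparin, keep loading times and microscope settings constant, alternate the groups and compare donor medians. Labs do report differing effects of handling, so check your routine once by processing half a sample immediately and half after twenty minutes.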